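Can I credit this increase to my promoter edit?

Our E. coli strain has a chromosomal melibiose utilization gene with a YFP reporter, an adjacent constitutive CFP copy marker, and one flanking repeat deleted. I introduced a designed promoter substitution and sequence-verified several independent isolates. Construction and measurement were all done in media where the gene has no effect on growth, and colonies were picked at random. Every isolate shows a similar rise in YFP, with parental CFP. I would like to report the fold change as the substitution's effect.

Best answer: Yes. An unchanged neighboring marker can mislead after selection for higher expression, which enriches rare duplications that contain the gene but omit the marker, even with a repeat deleted. Your gene gave no growth advantage and you picked colonies at random, so nothing enriched such events. Agreement among independent edited isolates is just what a promoter effect predicts.

Go ahead with the usual analysis. Subtract background, normalize YFP to cell density at a matched growth phase, and divide by the parental value. Report that fold change with its variation across isolates.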